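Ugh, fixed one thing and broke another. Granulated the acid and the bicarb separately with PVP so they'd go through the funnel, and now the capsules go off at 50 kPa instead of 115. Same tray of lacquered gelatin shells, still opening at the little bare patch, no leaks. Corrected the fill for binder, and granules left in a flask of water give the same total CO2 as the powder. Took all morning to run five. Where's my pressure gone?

My best bet is that the gas is all there but arriving too late. The bare patch weakens as it wets, so it acts partly as a timer. PVP and larger, separate granules slow the reaction, so the patch gives way with only 50 kPa behind it. That would fit five runs taking all morning. The flask total tells me nothing about rate.

Before running more, I'll compare opening times with the powder runs. Similar or later opening with a shallower pressure rise means slow gas, while earlier opening suggests a patch that started out weak. In order, my suspects are:

1. The granules dissolve too slowly. I can crush them gently through a roughly 250 to 500 µm sieve, then cut PVP to 1 to 2% next batch. Adding 2 to 4% crospovidone may help them break up.
2. Granulating changed the moisture. If the acid was citric monohydrate, drying may have stripped its own water, which helps drive the reaction because little gets through lacquer. Swapping in undried acid powder would show whether the acid granules are at fault. Residual water or solvent could instead soften the patch from inside, but I'll only redry, at about 40 °C and just before filling and testing, if the granules are damp and opening is early. Taking the acid to constant weight could cost more pressure.
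3. The two granulations segregate in the funnel, leaving individual capsules off ratio. That should give scatter rather than five similar lows. Matching sieve cuts or weighing each component per capsule would fix it.

To save another morning, I'll screen single fills of powder, current granules, crushed granules and bicarb granules with undried acid in a small vial connected to a gas syringe, reading every ten seconds. Each gets the same few drops of warm buffer, since a flask of water hides poor wetting. Whichever comes closest to the powder goes into three capsules, alongside a powder control to confirm the shells still reach 115 kPa.

If none keeps up, I can granulate only the component that flows worse, or dry compact the two together without PVP and sieve them, though that can also be too slow. Or I go back to powder, with about 0.5% hydrophilic fumed silica and a wider funnel stem, avoiding magnesium stearate because it slows wetting. If I'm stuck with slow granules, an enteric coat over the patch may protect it while pressure builds for 30 minutes in acid, before transfer to pH 6.8 buffer.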